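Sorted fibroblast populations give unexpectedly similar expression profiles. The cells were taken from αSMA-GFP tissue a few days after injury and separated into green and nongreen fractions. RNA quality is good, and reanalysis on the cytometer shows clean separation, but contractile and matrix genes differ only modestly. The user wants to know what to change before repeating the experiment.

Suspect myofibroblasts in the nongreen fraction. While αSMA is switching on, the reporter can miss most cells containing the protein, even when green cells are genuine. Rechecking GFP tests only the sorter.

Co-stain αSMA and GFP on the same post-injury day, and count how many nongreen fibroblasts contain αSMA. If more than about a tenth do, sort fixed cells on αSMA antibody after piloting RNA recovery, or use a later day when staining confirms agreement. Tighter gates will not help. Evidence comes from one line in infarcted hearts, so confirm the cause in your tissue.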